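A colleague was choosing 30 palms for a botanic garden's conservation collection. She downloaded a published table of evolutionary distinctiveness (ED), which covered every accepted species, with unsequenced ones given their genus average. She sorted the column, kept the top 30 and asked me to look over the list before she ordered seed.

Her sort treats imputed and tree-derived scores as equivalent. Tree-derived scores can hold up despite gaps, but genus averages tend to run over a third high, so unsequenced palms may have displaced better candidates. Other imputation rules can run low. She should take the best dated palm phylogeny, place missing species within their genera, sample many complete trees and rank by median ED. Failing that, she should judge imputed species separately, using independent divergence dates. Findings vary between labs, so she should plot old against recalculated scores to check the bias in palms.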